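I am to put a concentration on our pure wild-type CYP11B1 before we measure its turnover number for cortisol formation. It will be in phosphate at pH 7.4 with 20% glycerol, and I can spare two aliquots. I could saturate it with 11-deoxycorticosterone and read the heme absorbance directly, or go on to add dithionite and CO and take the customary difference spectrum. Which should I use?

The second route counts a molecule only after it has completed some extra chemistry. Whenever detection asks for more than the property I care about, good specimens can fail the added step and drop out of the total. Phage workers meet this with plaques: a phage may multiply in a bacterium yet never spread far enough through agar to make a visible hole, so a true host goes unlisted.

What I care about is folded enzyme, and my added step is reduction, since ferric heme cannot bind CO. Anything left ferric would go uncounted but still make cortisol. If I saw only half the enzyme, I would report twice the true kcat.

Dithionite is in fact known to reduce CYP11B1 only partly, even with saturating substrate, so I'll take the direct reading. I'll add 400 µM steroid to about 1 µM enzyme and confirm that the peak moves cleanly to about 392 nm and that more steroid changes nothing. For a 1 cm path, the stock in µM is A393 × dilution factor / 0.096. Since that can include inactive heme, I'll cross-check by CO on the second aliquot, using 5 mM Cymal-5 in place of steroid and verifying full reduction in absolute spectra.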